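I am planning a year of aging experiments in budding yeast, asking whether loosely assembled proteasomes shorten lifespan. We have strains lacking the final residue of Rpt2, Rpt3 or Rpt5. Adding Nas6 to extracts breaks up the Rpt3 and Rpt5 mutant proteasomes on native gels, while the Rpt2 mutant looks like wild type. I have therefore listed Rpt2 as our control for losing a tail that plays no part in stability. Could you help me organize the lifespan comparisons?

First build an Rpt2 allele lacking all three residues of its terminal HbYX motif, and repeat the Nas6 treatment before assigning groups. Losing one residue sensitizes Rpt3 and Rpt5 mutants, but Rpt2 responds only when the entire motif is gone, so your proposed control cannot represent a dispensable tail. The new strain will be viable, with enough 26S to assay. Expect a comparatively modest shift from doubly capped proteasomes to free regulatory particle. Then compare lifespans using full motif deletions of each subunit, with wild type as the reference.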